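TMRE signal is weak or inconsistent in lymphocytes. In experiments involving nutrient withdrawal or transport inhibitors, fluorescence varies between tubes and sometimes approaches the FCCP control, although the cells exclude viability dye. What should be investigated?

Investigate dye loading and efflux first, then real depolarization. Viability dyes only report plasma membrane integrity, so cells can exclude them despite having lost mitochondrial potential.

1. Loading may be unequal. TMRE continually re-equilibrates, so cell density, serum, washing and waiting time all affect it. Start with 20 nM from a master mix for 30 minutes at 37°C, at one million cells per mL. Acquire unfixed cells in the dye at matched times, and maintain each treatment during staining to avoid refeeding.

2. The cells may be pumping dye out. TMRE is a P-glycoprotein substrate, and NK cells, many CD8 T cells and human naive B cells have substantial pump activity. Compare loading with and without 1 µM PSC833, and include it throughout if it helps. Verapamil is an alternative, but also affects ion channels.

3. The treatments may really depolarize mitochondria. Phloretin and WZB117 should not be assumed specific for glucose transport, and mitochondrial inhibition is more damaging when glycolytic ATP cannot sustain the potential. In activated human CD4 T cells, WZB117 can lower respiration at doses far below those that fully block glycolysis, so there may be no selective dose. This doesn't hold everywhere, so check oxygen consumption and glycolysis across doses in your cells, and compare an unrelated inhibitor screened the same way. A TMRE drop within minutes that glucose withdrawal doesn't reproduce suggests an off-target effect.

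4. Early apoptosis or a changing cell mixture may lower the signal. A distinct dim population favors these explanations. Add annexin V in calcium-containing buffer, gate on subsets, and shorten treatment if cells are dying.

5. The assay window may be narrow. Resting lymphocytes have few mitochondria and are naturally dim. Titrate FCCP over 1 to 10 µM, since serum binds it, and use 1 µM oligomycin, which should usually raise the signal.

For the quickest diagnosis, run vehicle and treated cells in triplicate, with and without efflux inhibitor, each with a matched FCCP control. Reread the first tube at the end. Drift or scattered vehicle replicates indicates handling, restored signal indicates efflux, and a persistent drop in annexin-negative cells supports depolarization. If results remain ambiguous, use respirometry and check mitochondrial mass by TOM20 staining in a separate fixed aliquot.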